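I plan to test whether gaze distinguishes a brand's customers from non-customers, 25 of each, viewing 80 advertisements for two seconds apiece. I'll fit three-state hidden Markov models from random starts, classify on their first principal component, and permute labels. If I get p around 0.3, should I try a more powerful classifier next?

You would be judging the last stage of a pipeline on one version of its input. Peculiarities of that version survive every downstream repeat. Likewise, an antibody binding score can seem poor until another program builds the structures, possibly because the first explores too few shapes.

Your input comes from one seed, which can decide significance even when many images are averaged. Permutation never refits, so you could discard an adequate classifier over an unlucky start.

Keep it, and fix at least ten seeds in advance. Repeat all the fitting, cross-validation and 2,000 participant-level shuffles for each, confirming that shuffled accuracy is near 50%. Unlike a structure-building program, a seed must never be picked for performing well. Report them all, including the disappointing original, and call mixed significance fragile.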